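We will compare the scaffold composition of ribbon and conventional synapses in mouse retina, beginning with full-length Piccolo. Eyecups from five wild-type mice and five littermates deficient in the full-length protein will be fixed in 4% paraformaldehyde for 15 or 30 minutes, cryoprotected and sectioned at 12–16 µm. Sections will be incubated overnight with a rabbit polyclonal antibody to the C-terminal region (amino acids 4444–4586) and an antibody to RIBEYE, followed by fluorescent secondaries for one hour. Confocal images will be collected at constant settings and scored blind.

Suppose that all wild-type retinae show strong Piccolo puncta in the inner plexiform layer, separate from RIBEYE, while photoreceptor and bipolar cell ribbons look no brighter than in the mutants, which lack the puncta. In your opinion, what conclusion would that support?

Using a C-terminal antibody as a general Piccolo marker works at conventional brain synapses because the protein there includes that end. Retinal ribbons mainly carry Piccolino, a C-terminally truncated splice variant lacking your epitope. That would mislead a survey of total Piccolo, but it suits your question about the full-length protein.

The staining also relies on the epitope being accessible, and fixation could mask it within the dense ribbon complex. To explain your result, though, masking would have to eliminate binding across a 143-residue polyclonal target, at both ribbon types and after only 15 minutes of fixation, while sparing neighbouring synapses. That is unlikely, particularly if both fixation times agree and RIBEYE stains well.

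The result would support full-length Piccolo being present at conventional, presumably mostly amacrine, synapses in the inner plexiform layer, and absent or below detection at photoreceptor and bipolar ribbons. The mutants establish that the puncta are specific and that the residual ribbon signal is background. Keep the conclusion specific to the full-length protein, and add an N-terminal antibody if you also want to show Piccolino at the ribbons.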